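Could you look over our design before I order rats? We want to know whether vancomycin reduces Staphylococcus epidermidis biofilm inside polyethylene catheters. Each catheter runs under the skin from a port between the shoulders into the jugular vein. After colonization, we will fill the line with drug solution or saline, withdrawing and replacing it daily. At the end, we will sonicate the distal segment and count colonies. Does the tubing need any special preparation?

Colony counts reflect a drug's activity only where the drug reaches the bacteria. Loose tube segments under the skin become plugged with host material, which can exclude systemic antibiotics, so those are split and laid lumen down. You are filling a vascular line directly through its port, which puts vancomycin on the luminal biofilm. Keep your catheters intact and proceed. Match fill volumes and dwell times between groups, harvest equal lengths, and subtract the treated rats' mean log10 CFU from the saline mean.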